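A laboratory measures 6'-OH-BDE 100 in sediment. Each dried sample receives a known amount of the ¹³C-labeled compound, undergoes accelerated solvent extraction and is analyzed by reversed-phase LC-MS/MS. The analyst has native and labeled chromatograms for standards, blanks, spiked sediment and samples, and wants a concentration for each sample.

Question 1: Why is the peak matching the standard insufficient?

Answer: Native and labeled compound both partly become an unidentified OH-pentaBDE that elutes slightly earlier. Extraction increases this conversion, so ignoring the product loses signal and risks false negatives.

Question 2: How are the right peaks found?

Answer: Locate parent and product in each injection's labeled channel, because matrix moves retention times. Accept only coeluting native peaks with the confirmation transition.

Question 3: Which ratio gives the concentration?

Answer: Use (native parent + product areas)/(labeled parent + product areas) for standards, blanks and samples alike.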